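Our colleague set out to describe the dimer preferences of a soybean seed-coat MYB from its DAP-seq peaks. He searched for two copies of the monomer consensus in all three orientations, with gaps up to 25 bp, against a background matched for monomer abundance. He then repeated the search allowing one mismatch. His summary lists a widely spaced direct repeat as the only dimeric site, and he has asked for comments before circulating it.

The direct repeat can stay, but the word "only" is unsupported. When two subunits sit within about a base pair of each other, one may read a quite different sequence. Both searches would record such a site as a lone monomer at best, even if it were the dominant dimeric site. One permitted mismatch cannot cover a half that has changed at most positions.

He should mark tight and overlapping arrangements as undecided and obtain high-throughput SELEX data with untruncated protein and long random inserts. His peaks alone probably undersample long motifs. Each enriched seed and its single-mismatch neighbors should yield a matrix covering the entire site, with no requirement that either half fit the consensus.

He should then scan at p = 0.00001 and divide peak hits by shuffled-peak hits. The essential control is to rewrite the informative bases in a matrix's unusual half and look for a severalfold loss of matches. Better precision–recall performance than the monomer alone would add support, and a gel shift against a single-site probe would confirm dimer binding. Drastic changes are only sparsely documented, so his conclusion may survive these checks.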